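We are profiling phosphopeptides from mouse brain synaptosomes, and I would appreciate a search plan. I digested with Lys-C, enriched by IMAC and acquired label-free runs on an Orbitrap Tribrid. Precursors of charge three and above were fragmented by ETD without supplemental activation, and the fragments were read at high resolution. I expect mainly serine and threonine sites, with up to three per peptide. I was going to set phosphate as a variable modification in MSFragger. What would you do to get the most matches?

ETD spectra arise when a multiply charged peptide accepts an electron and its backbone breaks into c and z ions. The process involves little vibrational heating, so phosphates generally stay on their residues, and fragments containing a site carry its full added mass.

Variable-modification searches fall short when that is no longer true. In HCD at a normalized collision energy of about 35 or above, most serine and threonine phosphates dissociate, and searching them only as labile mass offsets gives the most matches. You used ETD with no supplemental activation, so that cause is absent. Go ahead with the search you planned.

1. Use a mouse protein database with contaminants and decoys, and select Lys-C with up to two missed cleavages.
2. Choose c and z fragment ions, with your normal high-resolution mass tolerances.
3. Set 79.96633 as a variable modification on S, T and Y, allowing three per peptide. Include methionine oxidation and the fixed cysteine modification appropriate to your preparation.
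4. Leave labile mode off, and enter no phosphate offsets or fragment remainders.
5. Validate with Percolator and filter to 1% FDR.
6. Localize with PTMProphet, configured for your ion types and for retained phosphate. Apply a site probability threshold, since a confident sequence can still have an uncertain site.
7. Count matched spectra, unique phosphopeptides and confident sites separately. Open several spectra and confirm that the c and z series gain about 80 Da on crossing each assigned residue.

Those shifted fragments are good evidence for both sequence and position. A search that assumed the phosphates had left would make poorer use of them and would probably identify less. Revisit the choice if you later acquire high-energy HCD runs from these samples, and search those files separately.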